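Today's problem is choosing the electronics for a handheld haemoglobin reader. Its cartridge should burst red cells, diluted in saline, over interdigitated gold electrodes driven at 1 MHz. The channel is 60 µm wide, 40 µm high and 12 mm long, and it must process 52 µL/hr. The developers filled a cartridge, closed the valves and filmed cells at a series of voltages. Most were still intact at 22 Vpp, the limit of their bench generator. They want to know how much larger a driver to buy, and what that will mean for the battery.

Most of you would borrow a bigger amplifier, turn it up until those cells burst, and order a driver to match. You would probably buy too much, and you might only be measuring the voltage that cooks them.

In saline at this frequency, negative dielectrophoresis pushes cells away from the strong field at the electrode edges. With the valves closed, they come to rest over the electrode centres, where the field is weak. Flow drags them across edge after edge, so moving cells can all lyse at a voltage that resting cells survive. The driver must be sized from a threshold measured with the pump running.

First, calculate mean speed, which is flow rate divided by width times height. Start at 13 µL/hr, giving 1.5 mm/s. Length divided by speed gives a transit time of eight seconds. Pump for at least ten seconds, until flow is steady, and confirm that intact cells leave with the power off.

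Now keep pumping, apply 22 Vpp, and film both ends. Wait several transit times, because cells near walls lag. Lysis is complete when cells keep entering but none emerge. Ignore any already stuck to walls, and check that cells aren't collecting over the electrodes. Watch the outlet temperature, keep runs short, and discard any approaching 50 °C, since heat alone ruptures red cells near 55 °C.

Switch off, see the cells return, and let the chip cool. Step down about a volt at a time until survivors appear. Repeat at other speeds, including the required 52 µL/hr, or 6 mm/s, because faster flow needs more voltage. Confirm each threshold by counting effluent cells, and record its speed and geometry.

Only now choose the driver, allowing a modest margin above the threshold at 6 mm/s. Power dissipated in the sample scales with voltage squared, so overestimating voltage by 40 percent roughly doubles that drain on the battery.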